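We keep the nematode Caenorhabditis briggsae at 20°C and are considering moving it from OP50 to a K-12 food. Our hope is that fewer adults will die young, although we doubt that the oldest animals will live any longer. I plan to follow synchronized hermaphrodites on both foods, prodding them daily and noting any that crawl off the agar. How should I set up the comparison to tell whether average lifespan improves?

You expect the mean to move more than the maximum, and that should determine your test. Logrank suits a constant ratio of mortality rates. If a food prevents early deaths and the curves later meet or cross, late deaths can wash out a worthwhile benefit. Diet can act this way in C. elegans at 25°C, but that evidence is narrow and may not carry over to your species or temperature.

1. Pilot both foods. Plot daily mortality, −ln(1 − deaths/number at risk), against age on a log scale. Early separation followed by convergence supports your expectation.

2. Fix the primary test before collecting fresh data. Choose the generalized Wilcoxon for an early effect, or logrank if the lines are parallel or separate late. Picking the smaller p-value afterward inflates false positives.

3. Keep worms on each food for at least two generations, then run both side by side, ideally in five or more independent trials. Censor animals that leave the agar.

4. For Wilcoxon, load R's survival package and run:

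   `survdiff(Surv(day, dead) ~ food + strata(trial), data = briggsae, rho = 1)`

   This weights observed minus expected deaths by pooled survival, so early deaths count most. Always report logrank (`rho = 0`) beside it, and correct for multiple comparisons if you add foods.

5. Give the difference in Kaplan-Meier mean lifespan, its confidence interval, and each group's age at 75% mortality. Use the interval to judge how large a benefit remains plausible. A nonsignificant logrank test sets no such limit, and a single hazard ratio averages early effects away.

6. Redraw the mortality plot with averages from the main trials, and check that the timing repeats in individual trials.

A confirmed early advantage should be written up as lower early adult mortality, because it does not establish a change in the rate of aging.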